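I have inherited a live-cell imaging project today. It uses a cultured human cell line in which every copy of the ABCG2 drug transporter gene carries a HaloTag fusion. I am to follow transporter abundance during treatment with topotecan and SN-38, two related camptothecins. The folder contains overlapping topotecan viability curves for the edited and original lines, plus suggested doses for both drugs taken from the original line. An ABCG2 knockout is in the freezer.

My first job is to run viability curves for the original, fusion and knockout lines together, on SN-38 as well as topotecan. The curves in the folder speak only for topotecan. A tag can spare protection against one compound and weaken it severalfold against a near relative, so the suggested SN-38 dose could leave me filming dying cells. I cannot predict whether this fusion does that.

I will fit half-maximal inhibitory concentrations and take two ratios per drug. Original over fusion tells me what tagging cost, while fusion over knockout tells me how much the transporter still does. Small shifts will need repeating.

Since I only want to follow abundance, I can live with a deficit as long as the fusion sits well clear of the knockout on both drugs. Otherwise I need a new construct.

Imaging doses will come from the fusion's own curves, with growth monitored alongside fluorescence. That line will also be the reference for any mutants derived from it. Before calling the dose response native, I should check transcripts in unedited cells.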